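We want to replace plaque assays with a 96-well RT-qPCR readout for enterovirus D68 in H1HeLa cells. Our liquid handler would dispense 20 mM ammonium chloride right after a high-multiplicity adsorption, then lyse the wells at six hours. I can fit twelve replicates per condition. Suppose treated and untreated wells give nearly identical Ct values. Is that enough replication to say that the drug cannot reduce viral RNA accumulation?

Move some of those replicates to a second dispensing time, three hours after adsorption. Twelve wells on one schedule give a precise answer about that schedule alone.

With your virus and cells, 20 mM ammonium chloride present from the end of adsorption leaves final RNA and titer normal. When the same dose first arrives at three hours, RNA is reduced and titer falls sharply. Switching to qPCR does nothing to expose that difference unless the robot's timing changes too.

Program an immediate addition and a three-hour addition in separate wells, each with drug-free partners receiving identical medium changes. Leave the drug on, lyse everything at six hours, and compare RNA in each treated group with its partners. Harvest duplicate wells for titer if you also want to speak about infectious yield.

Don't let the second dispense slip to suit the instrument queue. Exponential growth runs from about two to four hours, and addition at four or five has no clear effect on RNA. Book the handler for hour three, and report each result with its addition time.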